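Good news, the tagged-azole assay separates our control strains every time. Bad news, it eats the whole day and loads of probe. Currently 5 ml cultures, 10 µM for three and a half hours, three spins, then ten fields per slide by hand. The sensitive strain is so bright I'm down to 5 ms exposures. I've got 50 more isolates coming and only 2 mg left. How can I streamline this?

I'd move to 200 µl in 96-well plates, cut the probe to about 2 µM and read by flow cytometry. The volume change alone saves 25-fold, and your 5 ms exposures suggest signal to spare. Each sample would use 0.4 nmol instead of 50, so 50 isolates in triplicate need 60 nmol, little more than one current tube. For a probe of around 700 Da, that's about 0.04 mg.

First, spend one run on your two control strains, testing 1, 2, 5 and 10 µM at 30, 60, 120 and 210 minutes. Take the lowest dose and shortest time that clearly separate them, ideally two hours or less. Don't try to match your present gap, because a tagged azole can still act as a drug, and long exposures may inflate uptake by damaging sensitive cells' membranes. A late jump in signal would suggest this, and a viability dye can help check. Compare one wash with three on the same plate, since one is often enough for flow.

For the screen, grow overnight cultures in a deep-well block, dilute into fresh medium and let them reach log phase. Stain at a matched OD600 of about 0.2 to 0.5, shaking in the dark. Keep your current medium and temperature, because both affect uptake and efflux, and staining in buffer can leave even sensitive cells dark. Spin the whole plate for three minutes at about 2,000 g, wash in cold buffer and read promptly, recording median fluorescence from 10,000 single cells. Include both controls on every plate, plus unstained cells for each isolate, and normalise to the sensitive control. Repeating the controls in the first and last wells will reveal signal loss during the read.

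Without a cytometer, use a glass-bottom plate coated with concanavalin A and automate the counting in CellProfiler or Fiji. Three fields totalling 100 to 200 cells are usually enough. A plate reader is quicker still if you correct for OD, but brightly stained dead cells can mislead it.

Before committing, run about six isolates both ways to see whether the ranking holds, bearing in mind that the long incubation could be the misleading one. If separation suffers, go back to 10 µM for about an hour in the small volume, which you can easily afford. Freeze the probe as single-use DMSO aliquots.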